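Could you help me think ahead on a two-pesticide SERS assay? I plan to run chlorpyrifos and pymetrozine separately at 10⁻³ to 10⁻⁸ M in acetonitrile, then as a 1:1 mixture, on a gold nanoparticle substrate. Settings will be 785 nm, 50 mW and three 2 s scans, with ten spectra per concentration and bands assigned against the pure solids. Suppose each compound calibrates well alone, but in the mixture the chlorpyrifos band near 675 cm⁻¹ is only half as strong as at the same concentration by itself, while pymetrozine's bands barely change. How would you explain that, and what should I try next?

A SERS band reports mainly the molecules within a nanometre or so of the gold, especially in hot spots, so its intensity follows surface occupancy and orientation. Two compounds can therefore calibrate well separately and still interfere when sharing that surface.

Acetonitrile deserves a check because it is present in enormous excess. Its main bands, however, lie near 380, 920, 1375, 2250 and 2940 cm⁻¹, well away from 675 cm⁻¹. Without chlorpyrifos, the solvent should leave no appreciable peak there. It is also equally abundant in the single and mixed samples, and largely evaporates if the spots are dried, so it cannot explain either the calibration or a selective halving.

A general loss of enhancement, from a poorer substrate or altered focus, would have to be about twofold. That can happen in SERS, but it should weaken pymetrozine too, whose steady bands argue against it. Overlap from pymetrozine would ordinarily add intensity at 675 cm⁻¹.

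The likeliest explanation is competitive adsorption. Pymetrozine has accessible pyridine and triazinone nitrogen sites for binding gold, and the asymmetry suggests that it takes sites otherwise available to chlorpyrifos. Some reorientation of chlorpyrifos could contribute, which would show as changed ratios among its bands, whereas simple displacement would weaken them together.

The next experiment is to hold chlorpyrifos constant while titrating pymetrozine, then do the reverse, keeping volume and contact time fixed. Competition predicts progressively weaker chlorpyrifos bands as pymetrozine rises, with less suppression when both are dilute enough to leave sites free. For quantification, dilute into that range if sensitivity permits, or use mixed standards spanning the expected ratios or standard addition. The single-compound curve would underestimate chlorpyrifos in the mixture, potentially by more than twofold if its response is sublinear.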